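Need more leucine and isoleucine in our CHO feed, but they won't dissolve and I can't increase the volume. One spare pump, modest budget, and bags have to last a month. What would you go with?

I'd put leucine and isoleucine in a separate alkaline feed on your spare pump. Both dissolve much better as sodium salts, and the ingredients are cheap. Start around 250 mM each, adding NaOH to pH 10.5 to 11, then filter through PES into alkali-compatible bags.

Remove both from the main feed and concentrate that enough to recover the added volume. Dose slowly into a well-mixed zone, watching pH and osmolality. Before committing, hold one bag for a month at its working temperature and check for crystals, pH drift and concentration. Minimize silicone tubing, which lets CO2 in.

If you can't recover the volume, replace part of each amino acid in the main feed with its keto acid sodium salt. CHO cells convert these, but they cost more and need growth and storage trials. They can speed riboflavin breakdown, so compare its level over the month in feed with and without them. If it falls, test whether restoring it at use helps the culture.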